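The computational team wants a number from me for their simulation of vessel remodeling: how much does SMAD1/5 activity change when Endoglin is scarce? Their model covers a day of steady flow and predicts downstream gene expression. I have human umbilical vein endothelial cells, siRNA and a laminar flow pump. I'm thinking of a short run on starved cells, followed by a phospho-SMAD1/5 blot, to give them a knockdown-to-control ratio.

If I send that ratio, they'll apply it across the whole day, and their predictions could point the wrong way. After 30 minutes in 0.2% serum, it falls below one. With 20% serum, it is indistinguishable from one at 30 minutes and well above one at 24 hours. At high shear, the late increase also comes with more ID3, EDN1 and SLUG transcripts, which is just the sort of output they hope to predict.

What they need, then, is two ratios from fed cells. My reservoirs should hold 20% fetal calf serum and endothelial cell growth supplement at 50 µg/mL. I'll lyse separate slides after half an hour and after a day, taking 2.5 hours to bring the day-long slides up to 30 dyn/cm². For each time, I'll normalize the phospho-signal to loading and divide the knockdown value by the scrambled value.

An early ratio near one could hide a small effect, or leftover Endoglin could be doing the job, so it mustn't stand in for a knockout. I'm going to supply both ratios, each tagged with its medium and duration, and ask them to drop the single constant.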